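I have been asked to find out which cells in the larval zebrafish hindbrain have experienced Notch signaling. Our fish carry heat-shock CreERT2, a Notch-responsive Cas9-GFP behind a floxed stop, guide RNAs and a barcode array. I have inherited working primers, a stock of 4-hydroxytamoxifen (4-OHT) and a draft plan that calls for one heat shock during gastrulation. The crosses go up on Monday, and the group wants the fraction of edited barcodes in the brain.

A quick run of that draft would make many Notch-experienced cells look as though they had never seen the signal. A cell cannot record until its stop is excised, and one shock probably supplies CreERT2 too briefly to reach most cells. I should expect only about a fifth of barcodes to be edited. Excision is permanent, but three well-separated shocks would still add little. I need many mild pulses with the drug always present, which can bring editing to around four fifths without obvious extra deaths.

At 8 hours post-fertilization (hpf), I will give 35 minutes at 37°C, then leave the embryos overnight in 10 µM 4-OHT at 28.5°C. At 24 hpf, each barcode carrier goes into its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.

Then comes the essential part. With lid heating off, I will run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, refreshing the drug after the fourth. That means booking the machine for about 19 hours. Around 48 hpf, the embryos get four hours in dishes of 10 µM 4-OHT at 28.5°C. Then I will wash them and raise the GFP-positive ones.

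On day three, I will amplify barcodes from heads, look for shifted bands and quantify by sequencing. Cycling makes deletions larger, so I must retain short amplicons and report the unmappable fraction. Independently repeated edits would confuse clonal tracing, but I only need edited versus unedited.

The schedule rests on little evidence from one system, so I will include single-shock siblings, plus siblings cycled without drug, which should stay unedited. I will count survivors through day six before scaling up. For specificity, I will inhibit Notch throughout induction and check a tissue with little promoter activity. Finally, I will follow GFP, since recording may fade within four or five days.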